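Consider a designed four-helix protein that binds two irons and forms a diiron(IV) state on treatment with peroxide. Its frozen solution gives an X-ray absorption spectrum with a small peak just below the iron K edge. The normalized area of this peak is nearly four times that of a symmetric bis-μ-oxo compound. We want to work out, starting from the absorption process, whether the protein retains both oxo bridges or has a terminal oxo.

The peak arises from weak 1s→3d transitions that borrow dipole intensity through 4p mixing. Thus area ≈ a small quadrupole term + C × (4p fraction), where C is a constant. Any short, unbalanced Fe–O bond increases that fraction, whether bridging or terminal. Limited calculations, worth repeating for this protein, suggest that uneven bridges alone can quadruple the area.

Topology therefore requires other observables. Two bridges hold the irons close, so measure their separation by EXAFS. Lopsided bridging makes them unlike, so record Mössbauer spectra. Roughly 3.2 Å or more with one narrow doublet supports opening, while 2.8–3.0 Å favors closure.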